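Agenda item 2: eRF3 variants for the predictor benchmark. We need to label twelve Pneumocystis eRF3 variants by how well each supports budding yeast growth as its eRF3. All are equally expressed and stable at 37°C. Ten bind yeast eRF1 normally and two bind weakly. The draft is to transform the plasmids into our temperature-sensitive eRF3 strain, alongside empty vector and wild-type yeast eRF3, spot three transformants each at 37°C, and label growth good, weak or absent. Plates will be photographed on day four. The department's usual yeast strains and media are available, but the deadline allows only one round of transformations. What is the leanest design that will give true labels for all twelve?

It helps to picture what each variant meets inside the cell. After transformation, colonies grow at the permissive temperature using the strain's own eRF3, so even useless variants are recovered. Three transformants guard against an odd clone. When you move them to 37°C, the variants are equally abundant and stable, so neither expression nor heat damage should explain differences between them.

The strain's own eRF3 also makes that move, however. Temperature-sensitive means that it no longer supports growth alone. It does not mean that the protein has disappeared, and it may still bind eRF1, the partner each variant needs to terminate translation.

For the ten normal binders, that competition may matter little. The two weak binders could lose eRF1 to the defective resident protein and look dead, although they would support growth if they were the only eRF3 present. Labs have reported mixed results on this kind of competition. Leftover resident activity could also push a marginal variant into visible growth. Your controls would reveal neither error. Empty vector shows only that the resident protein is insufficient alone, and wild-type yeast eRF3 competes well. Photographing later would not remove the competitor either.

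You can remove it by plasmid shuffling. This uses a standard strain whose eRF3 gene, SUP35, is deleted and supplied on a URA3 plasmid, and I am assuming your usual stocks include it. After one transformation, medium containing 5-FOA selects cells that have lost that plasmid. Variants that yield no survivors must stay in your results, since that failure is their label.

Transform all twelve variants and both controls into the sup35 deletion shuffle strain, using plasmids with a marker other than URA3. Spot three transformants each on 5-FOA at 37°C, with matching spots without 5-FOA to confirm equal loading, and label growth on day four. Interference from the temperature-sensitive protein is only a risk, but I am confident that removing it makes the labels more trustworthy.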